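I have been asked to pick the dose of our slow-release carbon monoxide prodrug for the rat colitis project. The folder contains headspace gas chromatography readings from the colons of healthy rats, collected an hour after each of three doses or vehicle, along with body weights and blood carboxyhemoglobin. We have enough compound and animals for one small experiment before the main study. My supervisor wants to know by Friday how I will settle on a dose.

First I need to compare disease severity in colitic rats given each dose or its matched CO-depleted product. I'll commit now to the lowest tolerated dose with a worthwhile benefit whose 95% confidence interval excludes zero, then check histology.

Ranking by colon CO would be quicker, but the chromatograph also counts the large pool that tissue already holds. A brief, useful addition could vanish in the variation between rats, leading me to discard a working dose or escalate needlessly. Those readings stay descriptive unless I can show that they track improvement.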